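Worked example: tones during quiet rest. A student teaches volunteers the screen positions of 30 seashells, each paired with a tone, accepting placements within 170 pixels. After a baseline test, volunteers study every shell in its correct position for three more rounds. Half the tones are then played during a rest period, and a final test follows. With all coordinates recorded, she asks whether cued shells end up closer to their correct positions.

When loose training leaves people holding slightly wrong positions, cues may preserve those positions, and the distance between baseline and final placements can reveal stability that accuracy misses. Here, however, volunteers restudied the correct layout after baseline, so their baseline answers no longer represent the memories being cued.

The ordinary analysis is appropriate. For each final placement (x, y) and target (xs, ys), calculate error = sqrt((x − xs)² + (y − ys)²). Match cued and uncued shells on baseline error, compute each volunteer's uncued minus cued mean error, and test these differences against zero.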